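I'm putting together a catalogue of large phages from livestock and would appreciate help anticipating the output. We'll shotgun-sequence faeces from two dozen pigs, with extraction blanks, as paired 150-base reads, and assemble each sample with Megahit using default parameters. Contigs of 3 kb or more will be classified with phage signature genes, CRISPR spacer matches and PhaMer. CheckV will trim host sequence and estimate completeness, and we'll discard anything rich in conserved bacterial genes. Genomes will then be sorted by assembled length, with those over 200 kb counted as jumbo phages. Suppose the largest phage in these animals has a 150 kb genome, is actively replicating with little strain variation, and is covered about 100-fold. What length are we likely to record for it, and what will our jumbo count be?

Let's imagine we have recorded a 300 kb jumbo phage, with clean blanks and convincing phage genes, and work backwards. We would suspect two copies of our 150 kb genome joined together. Replicating phages often make head-to-tail concatemers, and a doubled contig would pass both the phage classifiers and the bacterial gene filter.

Could Megahit actually produce that? We give it 150-base reads, and it builds a de Bruijn graph in which identical sequence collapses onto the same path. Ten tandem copies supply the same k-mers as one circular genome, including the junction. We therefore get one loop, written out once with a short terminal overlap, typically about the final k-mer size of 141 bases. Keeping two copies apart would require differences between them or an unusual assembly error, and we have little strain variation. To cross our threshold we need more than 50 kb of extra sequence, so that overlap is irrelevant.

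We could also imagine a chimera with host DNA or another phage. But repeats shared between genomes usually break contigs, 100-fold coverage strongly supports the correct path, and our trimming and filtering address host sequence. A false join of that size is possible but unlikely. If we get the length wrong, fragmentation at internal repeats is more probable, and that makes it shorter. Long terminal repeats would likewise collapse to one copy and shorten it somewhat.

So we should expect to record about 150 kb, probably as a single near-complete or complete contig, and our jumbo count should be zero. If something unexpectedly exceeds 200 kb, we can check it by self-alignment, CheckV's k-mer frequency and read coverage before counting it, but the plan should give the right answer as it stands.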